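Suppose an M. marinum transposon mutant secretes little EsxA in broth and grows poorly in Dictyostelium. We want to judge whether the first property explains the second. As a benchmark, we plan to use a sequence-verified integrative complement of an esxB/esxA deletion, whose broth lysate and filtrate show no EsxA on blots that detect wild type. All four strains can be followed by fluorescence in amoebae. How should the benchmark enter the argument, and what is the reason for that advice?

Begin with what each measurement records. A blank lane places EsxA below the detection limit in broth. Growth depends on what the bacterium does inside the host. The first does not fix the second, and a blot-negative integrated complement can in fact grow about as well as wild type in amoebae. The benchmark therefore cannot be entered as "no EsxA" or presumed attenuated.

Its growth must be measured. Infect with all four strains together at similar starting loads, wash off and suppress extracellular bacteria, and compare final divided by initial fluorescence across independent experiments. List expression separately.

If the benchmark rescues, it is tempting to conclude that low secretion cannot explain the transposon mutant. That depends on why rescue occurs, which is unsettled, as is its frequency. Growth might require less EsxA than a blot detects. Alternatively, the complement might make more inside amoebae, which the transposon mutant might not do.

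Accept a reproducibly rescuing benchmark as a growth complement, and keep reduced secretion among the possible contributors to the transposon mutant's defect.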